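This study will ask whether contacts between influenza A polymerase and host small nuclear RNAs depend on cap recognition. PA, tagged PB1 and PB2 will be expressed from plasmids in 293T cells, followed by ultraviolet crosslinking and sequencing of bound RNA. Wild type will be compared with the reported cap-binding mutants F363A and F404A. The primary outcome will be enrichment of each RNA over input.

Each mutant must qualify before its libraries are interpreted.

The first requirement is an intact complex that still associates with RNA polymerase II (Pol II). At 42 h, PB1 purifications from mutant, wild-type and mock cultures will be blotted for PB2 and serine-5-phosphorylated Pol II, with signals scaled to recovered PB1. A reduction in either will disqualify the mutant. Assembly alone is insufficient because F363A, in one polymerase background if not more, forms normal trimers in these cells while losing most Pol II association. Fewer crosslinks could then reflect poorer access to nascent transcripts.

The second requirement is demonstrated loss of function relative to wild type, by both direct cap binding and minigenome reporter. F404A can retain full cap-dependent expression in certain strain contexts, so an unchanged RNA profile would not by itself show cap independence.

Differential enrichment will be calculated with replicate as a blocking factor. Only qualifying mutants will enter the primary comparison, and if neither qualifies, sequencing will wait while an independent substitution is screened.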